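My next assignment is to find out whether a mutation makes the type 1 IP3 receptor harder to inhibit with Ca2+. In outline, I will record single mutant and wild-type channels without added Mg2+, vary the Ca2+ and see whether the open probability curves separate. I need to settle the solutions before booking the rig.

It's tempting to use 5 mM Na-ATP for lively channels, but overlapping curves there wouldn't settle anything. That concentration conceals the weakened inhibition of CD-site mutants in human IP3R1 homotetramers in DT40 nuclei, and for the double mutant it does so at both 1 and 10 µM IP3. Other sites may or may not be affected, so I should allow for it.

I'll build the experiment around 100 µM Na-ATP and 1 µM IP3, with 5 mM ATP alongside. The low-ATP peak will be nearly as tall but will sit around 1–10 µM Ca2+. Each series must therefore trace wild type up, over and down, reaching well beyond 10 µM. ATP chelates Ca2+, so every buffer needs its free Ca2+ calculated and measured.

I'm looking for a mutant that activates and peaks normally but remains more open as wild type falls at the same ATP. If neither series shows that, I'll say I detected no defect in these conditions. I'll book time for both and record low ATP first.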